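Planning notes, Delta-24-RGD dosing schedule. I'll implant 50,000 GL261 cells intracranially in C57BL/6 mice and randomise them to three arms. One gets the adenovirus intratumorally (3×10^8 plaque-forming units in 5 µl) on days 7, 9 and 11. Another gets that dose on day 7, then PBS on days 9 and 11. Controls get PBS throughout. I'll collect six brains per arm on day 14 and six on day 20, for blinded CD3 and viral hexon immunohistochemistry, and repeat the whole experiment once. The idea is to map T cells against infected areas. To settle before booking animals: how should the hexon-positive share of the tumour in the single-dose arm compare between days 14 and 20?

Let's start with what would have to happen for the hexon-positive area to grow. Cells infected on day 7 must make infectious progeny, lyse and infect their neighbours faster than the tumour expands and the immune system clears them. Our single-dose arm has no other source of new virus.

Now we put in the host. Delta-24-RGD is a human type 5 adenovirus, and GL261 is a mouse line. The RGD motif helps entry through integrins, and the E1A deletion restricts replication to cells with a disrupted Rb pathway, but neither removes the species barrier. Mouse cells can take up the virus and express early genes, sometimes making some hexon, yet they generally yield very little infectious progeny. For sustained spread, each infected cell must successfully infect more than one other, and we are probably well below that. Hexon staining itself would not prove productive replication.

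Could the first round simply persist? We are sampling 7 and 13 days after injection. By then, infected cells are dying or being removed by an intact immune system, while uninfected GL261 cells keep dividing. The stained area shrinks as the total area grows. Some antigen may linger in debris or phagocytes, but hardly enough to maintain its share.

So we should expect the hexon-positive share to fall, from sparse patches near the needle track on day 14 to little or none on day 20. It may already be near zero on day 14, leaving no measurable decline. T cells may persist after hexon disappears, so these dates could leave us little to map them against, and extra hexon in the three-dose arm would mainly reflect more, and more recent, input. Before booking, we should add a collection about 24 to 72 hours after dosing, include E1A staining, and compare infectious yield in cultured GL261 with a permissive human glioma line.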